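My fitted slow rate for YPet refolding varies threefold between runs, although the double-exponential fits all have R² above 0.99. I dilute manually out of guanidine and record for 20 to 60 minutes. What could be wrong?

My best bet is that your recordings stop before the slow phase finishes. The fit then trades the slow rate against the plateau, so 20 and 60 minute runs give different answers. R² will exceed 0.99 for almost any smooth curve through a rising trace, so judge the residuals and confidence intervals instead.

To check, cut your longest trace to 20, 30 and 40 minutes and refit each version. If the rate moves with the window, the recording is too short or the model is missing something. Record one run for two to three hours, then use a fixed duration of at least five slow time constants. Existing runs under identical conditions may be rescued by fitting them together with that long run, sharing the rates.

One thing the model may be missing is immature protein that refolds and then slowly makes its chromophore, dragging your slow rate down in longer runs. If the long trace supports a third exponential, compare its rate with YPet's own maturation rate: denature with 5 mM dithionite to reduce the chromophore, dilute 100-fold into aerated buffer and fit the recovery to one exponential. If they match, keep the third term but exclude it from your folding results.

Next I would suspect drift or bleaching, since a few percent can badly distort a slow phase. Record native YPet at the same concentration and final guanidine for an hour. If it isn't flat, warm up the lamp, use reference correction and close the shutter between readings. Loss that continues in the dark suggests adsorption, which 0.01% Tween 20 often helps.

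If equal-length runs still disagree, look at the conditions. Slow GFP-family refolding often involves proline isomerisation, so thermostat the cuvette and buffer at 25 °C and keep the unfolding time constant. Match pH and final guanidine too, because both affect folding, and yellow variants can respond to pH and chloride directly. Aggregation is the other candidate: if fivefold less protein changes the rate or improves the yield, work lower, around 20 to 100 nM.

Manual dead time mostly affects the fast phase, but poor mixing promotes aggregation, so inject into stirred buffer and time from the injection. If the slow rate still won't settle, report the half-recovery time against a separately measured endpoint.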